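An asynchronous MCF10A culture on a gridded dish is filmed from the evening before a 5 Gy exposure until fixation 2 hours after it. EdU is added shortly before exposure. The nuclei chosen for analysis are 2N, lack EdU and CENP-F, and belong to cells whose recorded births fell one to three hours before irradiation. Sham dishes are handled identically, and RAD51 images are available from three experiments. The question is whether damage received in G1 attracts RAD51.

Subtract the sham value from the irradiated value in each experiment, and read the difference as the response of cells damaged in G1.

That reading would be unsafe if phase were known only from the fixed specimen. Cells irradiated in G2 or mitosis can divide and appear as damaged G1 daughters, which normally calls for a parallel culture with mitosis blocked. In this case, every selected cell was born before the exposure and followed until fixation. None can be the daughter of an irradiated mother, so no block is needed.

Set a single threshold for a RAD51-positive nucleus and apply it blind to about 200 qualifying nuclei per condition per experiment. Report the positive fraction, adding total focus area multiplied by mean focus intensity per nucleus if foci merge. Use irradiated S/G2 neighbors to confirm that the stain worked.

A consistent excess over sham supports RAD51 recruitment within G1 under these conditions. Whether recombination goes on to finish requires a separate assay.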